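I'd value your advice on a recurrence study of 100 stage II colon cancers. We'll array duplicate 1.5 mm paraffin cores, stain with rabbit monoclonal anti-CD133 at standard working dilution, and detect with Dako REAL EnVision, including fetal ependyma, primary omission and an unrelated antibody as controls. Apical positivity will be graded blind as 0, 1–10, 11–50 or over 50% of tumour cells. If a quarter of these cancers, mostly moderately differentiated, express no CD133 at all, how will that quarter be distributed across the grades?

A tumour with no CD133 can leave grade 0 only if something else is read as apical staining in at least about 1% of its cells. That is a low threshold, and moderately differentiated cancers form glands whose lumens contain mucus and necrotic debris. Antibody sticking there could conceivably resemble an apical rim.

To shift many cases, however, that deposit would have to follow the membranes of intact tumour cells. A monoclonal antibody at its working dilution gives little reason to expect this, and luminal debris alone does not meet the scoring definition. General stickiness should also appear with the unrelated antibody, particularly if it is concentration-matched rabbit IgG. That control cannot exclude cross-reactivity peculiar to the CD133 clone, but nothing here suggests it. Staining of luminal material in expressing tumours would not itself establish an artefact, since CD133 is shed on membrane particles.

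Detection background is another possibility. EnVision uses a biotin-free polymer, so endogenous biotin is irrelevant. Peroxidase in neutrophils and red cells is largely suppressed by the usual blocking step, and any remainder would be recognisable by its location and its presence when the primary is omitted.

Finally, two cores can misrepresent a patchy tumour. This can make an expressing cancer appear negative, but it cannot create expression in a cancer that has none anywhere.

Essentially all of the roughly 25 non-expressing cancers should therefore receive grade 0. An occasional ambiguous luminal rim might put one into the 1–10% grade, with none expected in the 11–50% or over 50% grades. The whole grade 0 group may exceed 25, because it can also include focally positive cancers whose expressing areas the cores missed.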